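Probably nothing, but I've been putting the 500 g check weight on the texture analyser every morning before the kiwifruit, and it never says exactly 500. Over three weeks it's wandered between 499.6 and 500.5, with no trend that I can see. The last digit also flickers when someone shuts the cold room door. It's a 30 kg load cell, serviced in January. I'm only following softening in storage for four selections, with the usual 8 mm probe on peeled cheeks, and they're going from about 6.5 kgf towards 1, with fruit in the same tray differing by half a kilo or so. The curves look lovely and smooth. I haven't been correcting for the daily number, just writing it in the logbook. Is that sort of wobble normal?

Yes, that's normal, and you're right not to correct for it. Your check weight is reading within 0.1% of its value, and half a gram is a tiny signal for a 30 kg load cell. The flicker is just vibration or a puff of air from the door.

Even at 1 kgf, a 0.1% error is only a gram, against the 500 g or so between fruit in a tray, so it can't affect your curves or the ranking of the selections.

Keep logging the number, since it's good evidence that the instrument was stable throughout storage. If it ever drifts steadily or jumps by several grams, re-zero, check that nothing is loose or touching, and recalibrate if the shift persists. Otherwise, carry on as you are.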